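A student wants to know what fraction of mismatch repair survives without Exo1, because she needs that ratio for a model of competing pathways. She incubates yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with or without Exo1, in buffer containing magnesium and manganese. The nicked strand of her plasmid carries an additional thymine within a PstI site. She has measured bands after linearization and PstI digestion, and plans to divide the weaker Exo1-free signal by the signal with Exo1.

**Question 1. Why might this ratio mislead her model?**

Some fragments can form without repair. PstI nicks the insertion-free strand of the heteroduplex, and the molecule usually breaks if Mlh1-Pms1 has nicked the other strand within about five nucleotides of the mispair. This small population can be a large share of her weak numerator. It need not cancel in the ratio, because Exo1 can widen nicks into uncuttable gaps. Blanks lacking Mlh1-Pms1, Msh2-Msh6, PCNA or RFC would miss it by preventing the incisions.

**Question 2. How should she obtain a better ratio?**

She first treats closed, supercoiled substrate with PstI alone. Nicked circles indicate susceptibility, which she confirms with oligonucleotide heteroduplexes nicked beside the mispair. Changing to a C-C mispair, if practical, would greatly reduce the problem without eliminating it.

The decisive step is to give each Exo1 condition its own control from which only polymerase is withheld. All other proteins, DNA, nucleotides and metals remain identical. For all four double digests, she calculates P = 100 × fragments / (fragments + full-length linear DNA). She then uses this formula:

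Surviving fraction = (P without Exo1 − its control) / (P with Exo1 − its control).

She reports all four raw values and verifies once that endonuclease-dead Mlh1-Pms1 removes the control cleavage. The ratio remains approximate, since some background molecules might have been repaired had polymerase been present.

**Question 3. Does the remaining signal necessarily reflect mispair recognition?**

No. Strand displacement by polymerase δ and nonspecific Exo1 excision can also lead to site restoration. She should substitute Msh2-Msh6(F337A), which is defective in mispair binding yet still suppresses displacement, and confirm that the signal is lost. Subtracting a reaction without Msh2-Msh6 could overcorrect, because displacement may increase there. If much signal persists with the mutant, she should lower enzyme concentrations, use a 3′ nick or try polymerase ε before fitting her model.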